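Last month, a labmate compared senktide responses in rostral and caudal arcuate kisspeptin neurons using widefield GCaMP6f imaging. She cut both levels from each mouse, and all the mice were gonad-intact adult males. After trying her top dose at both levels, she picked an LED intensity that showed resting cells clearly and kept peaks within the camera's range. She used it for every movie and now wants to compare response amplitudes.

The natural first move is to calculate ΔF/F0 from the fixed-setting movies and compare the regions, and that is correct here. Separate illumination may be needed when an experiment mixes gonadectomized and intact mice, since removing the gonads can make these neurons severalfold brighter at rest and push stimulated signals beyond the camera's limit. All her slices came from intact males, so that source of mismatch is absent. Her setup also covered the strongest stimulus in both regions.

She should subtract background, average event-free baseline frames to obtain each cell's F0, and compute (F − F0)/F0 for every frame. After routine checks for drift, bleaching and clipped pixels, she can extract the peak within the same window after senktide arrives. The statistical model should treat region as a within-animal factor and group cells by slice and mouse, because neighboring cells are not independent replicates.

Her acquisition was sound, and she can analyze the existing movies without repeating them at different light levels.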